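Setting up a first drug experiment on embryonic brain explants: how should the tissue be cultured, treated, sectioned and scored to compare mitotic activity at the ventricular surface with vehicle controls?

I'd use short-term floating cultures of E13.5 mouse cortex, with one hemisphere treated and the other as its vehicle control, then count phospho-histone H3 (pH3) cells per length of ventricular surface.

1. Dissect in ice-cold HBSS, taking matched pieces of dorsolateral cortex without touching the ventricular face. Aim for six embryos across three litters, and fix some spare tissue immediately to reveal any effect of culture.
2. Let explants recover for an hour in DMEM/F12 with N2, B27 and antibiotics at 37°C in 5% CO2.
3. Treat for about four hours, piloting three concentrations around a published effective dose. Match the vehicle throughout, keeping DMSO at or below 0.1%. Nocodazole at about 1 µM makes a useful positive control because mitoses should accumulate over this time.
4. Fix in 4% paraformaldehyde for two hours at 4°C, wash, sink in 30% sucrose and freeze in OCT.
5. Cut 14 µm cryosections perpendicular to the ventricular surface, since oblique cuts distort counts. Put each pair on the same slide so they stain alike.
6. Block in 5% serum with 0.2% Triton, incubate overnight at 4°C with anti-pH3 Ser10 at around 1:500, then add secondary and DAPI. Stain neighbouring sections for cleaved caspase-3 to check toxicity.
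7. Image three to five nonadjacent sections per explant with identical settings, avoiding cut edges. Working blind, count strongly positive cells with condensed chromosomes within about 20 µm of the surface, expressed per 100 µm of its length. Record deeper mitoses separately.
8. Check whether treatment lengthened that surface. Nocodazole can thin and spread the wall, which by itself lowers mitoses per 100 µm. This may not happen in every preparation, so trace the surface between matched landmarks in each pair. If lengths differ consistently, multiply treated density by treated length over control length, and report both raw and corrected values.
9. Average within each explant and run a paired comparison, with embryos as your n.

More pH3 can mean either more division or mitotic arrest, so note whether anaphases persist and add 10 µM EdU for the last 30 minutes to assess S phase. If your drug needs overnight exposure, use 300 µm slices on membrane inserts, which keep the tissue better oxygenated.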